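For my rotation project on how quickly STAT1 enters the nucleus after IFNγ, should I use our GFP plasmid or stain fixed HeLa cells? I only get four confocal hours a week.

Stain fixed HeLa cells. You'll see endogenous STAT1, and you can run the whole time course at the bench and save the confocal for imaging. Live imaging takes about an hour per run, and GFP tagging or overexpression can alter the kinetics.

Seed on coverslips or a glass-bottom plate for 60% confluence. Add 10 ng/ml human IFNγ for 0, 5, 10, 15, 20, 30, 60 and 120 minutes, staggering additions so everything is fixed together. Keep the medium warm, since cooling slows import. Expect clear accumulation by 15 to 30 minutes.

Fix in 4% formaldehyde for 15 minutes, permeabilize in methanol at -20°C for 10 minutes and block in 3% BSA. Stain for total STAT1 with DAPI, adding a pY701 antibody from another species if you can. Total STAT1 is what measures redistribution. Try just 0 and 30 minutes first, with a secondary-only control, to check the staining.

Image at least 100 cells per time point with identical, unsaturated settings, in three independent experiments. Measure the nuclear to cytoplasmic ratio in CellProfiler or Fiji and report the time to half-maximum. HeLa cells are flat enough that a widefield microscope will often do.

The GFP plasmid is better if you later want single-cell trajectories or photobleaching measurements. For trajectories, pick dim cells and image every minute or two at 37°C.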